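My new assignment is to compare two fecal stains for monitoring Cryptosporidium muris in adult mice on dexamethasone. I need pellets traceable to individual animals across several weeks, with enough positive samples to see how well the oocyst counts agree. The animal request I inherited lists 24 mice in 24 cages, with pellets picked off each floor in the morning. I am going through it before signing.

Oocyst output can depend on whether a mouse has cagemates. With C. parvum, isolating immunosuppressed adults can roughly halve the share of positive samples and cut counts manyfold. That would leave me comparing stains on mostly blank slides.

I will request six cages of four, mark the animals, and collect from each during ten minutes in a clean beaker. My analysis will allow for mouse and cage. The evidence is thin and does not cover C. muris, so I will first pilot this housing and check that enough mice shed.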